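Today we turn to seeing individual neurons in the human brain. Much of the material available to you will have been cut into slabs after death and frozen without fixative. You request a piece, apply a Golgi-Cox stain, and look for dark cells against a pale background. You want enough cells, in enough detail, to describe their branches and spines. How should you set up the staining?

Unfixed brain starts digesting itself as soon as it thaws, and warmth accelerates the process. Standard protocols use warmth to help diffusion, but here the cells probably decay before the stain reaches them. At room temperature you may see just one neuron for every four that cold would reveal.

So you stain in ice water. Chill your solution, which is 1% each of mercuric chloride, potassium dichromate and potassium chromate. Trim the barely thawed slab to 3 mm and drop it straight in. Keep the sealed jar dark, top up the ice, and supply fresh, cold solution on days 1, 8, 15, 22 and 28. Wait until day 30, because spines and branches fill more slowly than cell bodies appear.

You give up some distal dendrite, and you gain many neurons and spines. Bear in mind that the evidence is modest, comes mostly from cerebellum, and does not cover fresh or fixed brain. For your own region, stain neighbouring pieces cold and warm, then count cells and spines at equal depths.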